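A mosquito researcher would naturally assume that a viral variant passing every quality filter is real. But RNA from artificial bloodmeals can acquire rare letter changes, probably through oxidation. Spread over many otherwise normal molecules, these make the starting population seem richer than it is.

Malaria geneticists face a related trap when they label genes essential because attempts to disrupt them fail. The technique occasionally fails on dispensable genes too, and these may be far more numerous. In each case, routine noise is tallied as something special.

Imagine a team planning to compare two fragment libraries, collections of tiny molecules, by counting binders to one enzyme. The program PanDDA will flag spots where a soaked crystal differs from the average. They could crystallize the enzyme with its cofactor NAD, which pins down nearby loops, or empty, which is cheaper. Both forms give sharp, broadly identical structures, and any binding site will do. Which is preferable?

Once more, being different is enough to get counted, so unrelated differences will pad the total. Unpinned loops are this experiment's altered letters and failed disruptions. They vary among crystals and raise flags without any fragment binding, so the team could end up ranking libraries by protein wobble.

Geneticists must often sort such calls afterwards, but crystallographers can prevent them. However handsome the empty crystals, the team should use the filled ones unless it needs the NAD pocket itself. That means growing them with saturating NAD, around 5 mM, and checking that solvent-only soaks raise no recurring flags on those loops.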